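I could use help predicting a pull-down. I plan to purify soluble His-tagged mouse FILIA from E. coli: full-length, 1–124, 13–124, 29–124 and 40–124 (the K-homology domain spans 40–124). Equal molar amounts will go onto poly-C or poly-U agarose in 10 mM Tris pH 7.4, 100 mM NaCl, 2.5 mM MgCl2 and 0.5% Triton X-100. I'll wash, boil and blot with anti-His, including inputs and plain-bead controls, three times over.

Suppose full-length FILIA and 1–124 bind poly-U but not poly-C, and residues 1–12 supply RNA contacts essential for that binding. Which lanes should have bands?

The prediction depends on which constructs retain residues 1–12. Only full-length FILIA and 1–124 do. The 13–124, 29–124 and 40–124 constructs all retain the K-homology domain, but lack contacts stipulated to be essential, so that domain alone should not hold them on poly-U through the washes.

One concern is that truncation could misfold the remaining protein, making lost binding a sign of damage. This is most plausible for 40–124, which is cut at the domain boundary. It is less likely for 13–124, which keeps 27 residues ahead of the domain and is to be purified in soluble form, although solubility does not prove correct folding. More importantly, misfolding would not change the predicted lanes, because these constructs already lack essential contacts. It could add bands only through substantial aggregation or sticking, which 0.5% Triton and 100 mM NaCl should limit and the plain beads would reveal. A folding comparison, such as circular dichroism, would matter only when arguing from the blot back to the mechanism.

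A second concern is that the smallest fragments, roughly 10–14 kDa before allowing for the tag, could pass through the membrane and appear not to bind. Loss would have to be nearly complete to erase a band, and it would also affect the input lanes. A high-percentage gel and a 0.2 µm membrane should be sufficient.

All five input lanes should therefore show anti-His bands at their respective sizes. In the poly-U pull-downs, only full-length FILIA and 1–124 should give clear bands, while 13–124, 29–124 and 40–124 should be blank or at background. All poly-C and plain-bead lanes should also be blank or at background. The two positive bands need not be equally intense, since affinity and transfer efficiency may differ.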